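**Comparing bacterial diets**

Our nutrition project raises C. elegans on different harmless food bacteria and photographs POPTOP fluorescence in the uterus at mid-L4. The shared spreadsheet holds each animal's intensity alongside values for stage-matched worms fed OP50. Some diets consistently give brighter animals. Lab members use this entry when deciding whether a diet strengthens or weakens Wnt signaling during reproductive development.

Require POP-1 localization and a fate assay before assigning any diet a direction.

1. Test a late-shifted, temperature-sensitive lit-1 mutant. Losing this activator can brighten the L4 gonad two- to threefold, but labs' findings vary.
2. Image uterine GFP::POP-1, because POPTOP can rise when nuclei retain it.
3. Count seam cells as independent, indirect evidence. Fewer than 16 per side with excess nuclear POP-1 suggests weaker signaling, even in bright animals.
4. Report unsupported effects simply as fluorescence changes, since brightness cannot distinguish stronger signaling from failed POP-1 export.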